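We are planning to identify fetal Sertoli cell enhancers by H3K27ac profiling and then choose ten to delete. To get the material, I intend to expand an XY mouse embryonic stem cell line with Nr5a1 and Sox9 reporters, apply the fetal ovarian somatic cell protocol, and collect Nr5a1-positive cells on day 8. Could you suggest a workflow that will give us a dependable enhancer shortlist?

Your shortlist depends above all on which cells go into the tube. As planned, they would be female-like, rich in Foxl2 and incompletely induced for Amh, with hardly any Sertoli-like cells among them. You could get excellent peaks and spend months deleting enhancers from the wrong cell type. The Y chromosome does not prevent this, and fifty times the usual FGF9 makes no notable difference.

Here is what I would do.

1. Leave the protocol alone until day 4, taking epiblast-like cell aggregation as day 0. Retain the opening two days of 14 μM CHIR99021, since WNT activity is required then for Nr5a1 induction. Use either 10% or 15% KnockOut Serum Replacement.
2. Make the essential change on day 4 by adding 20 μM IWR1, a WNT inhibitor, together with BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Include vehicle wells in the first run. Cells high in Nr5a1 and Sox9 emerge by day 6 and become more numerous by day 8.
3. Count those cells on day 8, and assay Amh and Foxl2 in the Nr5a1-positive fraction. Success means a higher count, increased Amh and decreased Foxl2 compared with vehicle. You need the expression results because a related lineage expressing Pax8 also scores as double-positive.
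4. Tighten your gate to PDGFRα-negative cells that are high for both reporters, as even treated cultures are a mixture. Use the pilot yield to work out how many plates you need.
5. Profile independent differentiations, and rank the enhancers that reproduce between them.

The sorted cells can rebuild the seminiferous epithelium in cultured neonatal testes depleted of Sertoli cells and support development as far as haploid cells. Proof of that function extends to one reporter line so far, so check your favorite candidates against fetal Sertoli cell data.

Should the pilot show no male shift, examine Nr5a1 induction and the inhibitor dose. Otherwise, commit to IWR1 for the production batches.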